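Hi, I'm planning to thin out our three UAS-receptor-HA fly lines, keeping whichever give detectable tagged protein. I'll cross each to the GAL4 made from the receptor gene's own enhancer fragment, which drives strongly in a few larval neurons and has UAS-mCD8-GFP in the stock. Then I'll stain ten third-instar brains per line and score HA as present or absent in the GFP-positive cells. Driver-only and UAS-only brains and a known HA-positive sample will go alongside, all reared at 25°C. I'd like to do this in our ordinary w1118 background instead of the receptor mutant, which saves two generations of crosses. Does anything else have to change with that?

In a larva from this cross, the enhancer fragment switches on GAL4 in a few neurons, and GAL4 drives both membrane GFP and the tagged receptor. Neither step requires the native gene to be missing. The driver is already known to be strong, and GFP shows in each dissected brain that it worked and where to look. Because the fragment comes from the receptor's own gene, the new protein is probably being made in cells equipped to fold and transport it.

As that protein passes through the endoplasmic reticulum, it meets the main difference in w1118, which is a normal supply of untagged receptor. The two could compete for partner subunits or places at the membrane, leaving some tagged protein retained or degraded. That would matter for a claim about localization or rescue. Here, though, receptor held in the cell body still counts as present, and competition is unlikely to erase a strongly driven product altogether. All three lines also face the same competition. Nor can native receptor take up the antibody, since it carries no HA.

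Once the brain is fixed and moving through washes, a real signal could be lost to poor staining, but the known HA-positive sample would expose a general failure. Driver-only brains show nonspecific staining and any GFP bleed-through, while UAS-only brains show expression that does not depend on GAL4. The GFP transgene could draw off a little GAL4, but it would do so in either background, and rearing everything at 25°C keeps driver activity comparable. Ten brains per line, each with its target cells marked, are plenty for a present-or-absent call.

Two more generations would prepare you to test whether the tagged receptor can replace the native one, which this screen does not ask. Do the crosses in w1118 exactly as planned, and keep the lines that show HA in the GFP-positive cells.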